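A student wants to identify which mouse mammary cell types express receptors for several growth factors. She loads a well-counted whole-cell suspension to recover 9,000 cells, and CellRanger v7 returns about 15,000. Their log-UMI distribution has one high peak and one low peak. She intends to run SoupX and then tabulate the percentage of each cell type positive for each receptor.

**1. Why might her table understate receptor expression?**

The 6,000 unexpected barcodes and the low peak suggest that empty droplets were accepted as cells. Their RNA is nearly all ambient, so they can push SoupX's estimate to several times its proper size. Excessive subtraction can then turn weakly positive cells negative.

**2. What should she do before building the table?**

Above all, she should repeat `cellranger count` with `--force-cells=10800`, allowing 20% beyond planned recovery. The low peak ought to shrink without vanishing, and losing it calls for a larger number. She then sets a threshold at this library's minimum between the peaks and removes barcodes under it, unless provisional clustering reveals distinctive markers. After reclustering, she supplies SoupX with those cells, their labels and every raw droplet.

**3. When can she trust the corrected counts?**

The procedure has limited evidence behind it, so she should first see similar estimates at several nearby caps. Values up to about 10% are common for whole cells, and anything much greater should send her back to the calls before she corrects and tabulates.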